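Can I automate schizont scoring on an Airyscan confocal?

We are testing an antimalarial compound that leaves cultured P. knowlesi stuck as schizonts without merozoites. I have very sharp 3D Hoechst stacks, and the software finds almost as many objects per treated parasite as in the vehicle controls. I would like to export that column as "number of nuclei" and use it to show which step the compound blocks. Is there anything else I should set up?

Best answer: Label that column "Hoechst foci". Before segmentation, separated chromosome sets can occupy one undivided nucleus, and no improvement in DNA resolution reveals whether they share an envelope. Your counts could look almost normal despite a failed final division.

Make Giemsa smears from the same late cultures and count nuclear bodies. Bin both counts identically, then compare treated with vehicle within each stain. A large drop by Giemsa alone suggests segregation without division. This pattern has been little tested, and smears can blur adjacent nuclei together, so confirm with an envelope marker.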